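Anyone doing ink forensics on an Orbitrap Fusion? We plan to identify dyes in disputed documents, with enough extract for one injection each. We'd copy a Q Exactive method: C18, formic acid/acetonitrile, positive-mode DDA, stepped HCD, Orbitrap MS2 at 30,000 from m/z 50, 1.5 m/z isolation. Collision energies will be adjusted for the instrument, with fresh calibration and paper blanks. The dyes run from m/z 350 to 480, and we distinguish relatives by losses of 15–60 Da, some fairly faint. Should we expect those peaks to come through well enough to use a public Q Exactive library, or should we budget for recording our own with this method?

Losses of 15–60 Da from precursors at m/z 350–480 put your diagnostic fragments at roughly m/z 290–465. The evidence you need therefore sits at the top of the spectrum, about six to nine times the first mass you plan to record.

Both instruments use beam-type HCD, so with adjusted energies the fragmentation chemistry should be similar. A resolution of 30,000 is adequate for these losses, and calibration and paper blanks deal with mass error and background. None of that ensures that the heavy fragments reach the analyzer, though.

My concern is the start at m/z 50. The first mass influences the RF settings used to trap and transfer ions, and settings that retain very light ions confine heavy ones less well. The Fusion handles ions differently from a Q Exactive, so a range that works on one need not give the same transmission on the other, even if the software accepts it. You risk getting respectable spectra in which the precursor region is weakened and the faint losses have disappeared. Labs have had mixed results on that effect, and I can't tell from the settings how large it would be, but with one injection per extract you could not go back for them.

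Recording your own library with the copied method would not solve this. References and samples would share the same bias and might match nicely while lacking the peaks that separate relatives. Raising the first mass to about 120 brings all your diagnostic fragments within a factor of four, at the cost of light ions you aren't relying on to tell them apart.

I would start MS2 at about m/z 120 and compare library spectra over the shared range only. Before using any evidence, inject standards of your hardest pair of relatives at realistic concentrations. If the faint losses appear and the public library separates the pair, use it. If they appear but match poorly, record your own with the revised method. If they are missing, hold the extracts while you narrow the range further and increase ion accumulation.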